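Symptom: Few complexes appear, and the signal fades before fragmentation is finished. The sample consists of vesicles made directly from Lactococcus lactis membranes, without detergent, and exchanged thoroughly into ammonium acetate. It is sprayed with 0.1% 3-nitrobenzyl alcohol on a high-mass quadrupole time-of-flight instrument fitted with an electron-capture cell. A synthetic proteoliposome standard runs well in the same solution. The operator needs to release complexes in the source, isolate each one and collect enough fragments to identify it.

Likely cause: The solution suits the standard, which may carry 1,000 lipids per protein. Cell membranes carry about 30–50, so milder supercharging should free their complexes. Their crowded vesicles also aggregate readily, cutting the spray short on any analyzer.

Remedy: Replace the nitrobenzyl alcohol with plain glycerol. Although normally washed out, glycerol stabilizes membranes while supercharging gently.

1. Clean fresh 100–200 nm vesicles on a 100 kDa filter.
2. Adjust to 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein.
3. Spray from uncoated 4–5 μm emitters with a platinum wire, starting at 1.2–1.5 kV. Keep tip size and position constant, since droplet size affects charging.
4. Raise source activation until complexes emerge ahead of the quadrupole, keeping collision-cell energy low for surveys. Orbitrap voltages will not transfer directly.

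Check: This concentration is a starting point with little testing across instruments. Run matched aliquots with and without glycerol at identical settings, looking for more resolved complexes and a signal that outlasts the fragmentation acquisition.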